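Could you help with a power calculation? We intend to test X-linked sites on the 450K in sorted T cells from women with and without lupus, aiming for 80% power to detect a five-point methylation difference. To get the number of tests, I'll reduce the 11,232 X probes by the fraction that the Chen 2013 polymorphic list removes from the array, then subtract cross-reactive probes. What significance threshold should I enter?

Before choosing a threshold, consider the step where a rate for the whole is applied to a part. That assumes the part was screened as thoroughly as everything else. If it wasn't, the calculation predicts exclusions that will never occur.

Your scaling can predict over a thousand X losses, but that list actually removes none. It has no X or Y entries, unlike the cross-reactive list published with it. The likely explanation is its variant reference version. You would thus run more tests than you had budgeted for and slightly overstate your power. More seriously, probes responding to genotype would remain among your candidate lupus associations.

Because polymorphic lists treat the sex chromosomes so inconsistently, build the denominator from actual identifiers. Cross each list with the manifest, count by chromosome, and pick a recent annotation that visibly includes the X. At allele frequencies above 1%, allow for roughly 150–180 X probes. Count cross-reactive probes separately, expecting about 800–1,300, and subtract the union so that overlaps aren't removed twice. You should have near 10,000 tests before other quality filters. Enter a provisional Bonferroni threshold of 5 × 10⁻⁶, and replace it with 0.05 divided by your exact count.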